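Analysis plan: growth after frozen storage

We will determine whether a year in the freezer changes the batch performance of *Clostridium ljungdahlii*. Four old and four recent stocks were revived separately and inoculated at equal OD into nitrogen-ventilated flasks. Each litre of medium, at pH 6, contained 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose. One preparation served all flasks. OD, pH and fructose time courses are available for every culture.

Compare final OD and time to fructose exhaustion directly between the two storage groups. Treat each revived stock as one replicate, subtract the medium blank, and correct OD for dilution. Report each difference in means with a Welch 95% confidence interval, showing the individual values and the sampling interval. Estimate growth rate from the straight portion of ln(OD) against time, and report lag separately, since storage may delay recovery without changing later growth.

Such endpoints can mislead when yeast extract and tryptone are the only sources of iron. This species then settles into steady sugar consumption with little growth, taking roughly twice as long to reach a markedly lower density. The replicates still agree and the fructose still disappears, so the slowdown is easily attributed to acid. A shared iron ceiling could conceal differences between stocks.

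Here, the ammonium iron(II) sulfate provides 20 µM iron, the appropriate supplement for 5 g/L fructose. No nutrient screen or titration is therefore planned, and differences will be interpreted as differences between the stocks in this medium.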